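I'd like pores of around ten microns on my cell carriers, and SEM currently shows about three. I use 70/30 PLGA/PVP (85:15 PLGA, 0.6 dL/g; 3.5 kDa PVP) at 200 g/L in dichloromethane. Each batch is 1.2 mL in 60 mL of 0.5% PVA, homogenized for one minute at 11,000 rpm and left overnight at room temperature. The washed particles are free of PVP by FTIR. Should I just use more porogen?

Blaming the oil volume here would cost you batches and could shrink the pores you already have. That volume causes trouble when it is near 1% of the bath, below dichloromethane saturation, or when it reaches 3% or more. Either can leave only fine pores. Your 1.2 mL in 60 mL is 2%, within the favorable 2–2.5% interval, and pores of several microns are normal for 70/30. So yes, use more porogen.

Keep both volumes and the total polymer concentration as they are, and shift the blend to 40/60 PLGA/PVP. Your 1.2 mL holds 240 mg of polymer, so weigh 96 mg of PLGA and 144 mg of PVP. This should bring the pores to roughly ten microns or more. Emulsify and evaporate as before, then freeze-dry, wash and sieve.

Confirm by FTIR that the larger PVP load has washed out, and examine several carriers by SEM. If the openings are wider than you want, try an intermediate blend. Finally, count cells per particle after seeding.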